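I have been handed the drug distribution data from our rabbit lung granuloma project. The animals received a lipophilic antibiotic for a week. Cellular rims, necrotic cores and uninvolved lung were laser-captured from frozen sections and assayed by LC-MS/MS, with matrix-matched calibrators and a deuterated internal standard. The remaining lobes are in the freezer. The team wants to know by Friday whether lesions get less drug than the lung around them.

I could simply divide rim by lung, but that assumes both lose the same fraction of drug on the way to the vial. My standards can't tell me that, because they were never sectioned, left warm on the stage or bound inside tissue. Losses can differ severalfold between tissues, enough to flip the answer.

So I need those frozen lobes. From each rabbit, I'll homogenize lung and closely trimmed cellular lesions, and check stability in both matrices. For each tissue, I'll calculate f = microdissected concentration / homogenate concentration, taking the geometric mean across animals with a confidence interval. The ratio I want is the raw ratio × f(lung) / f(lesion), with uncertainty from both factors.

I can't isolate these cores by hand, so they will borrow the lesion factor. I'll flag that assumption and try other plausible values. I should also mention that a whole lesion isn't quite a rim.

If the homogenates aren't ready by Friday, I'll say that the drug reaches all three regions and that their ranking is unresolved.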